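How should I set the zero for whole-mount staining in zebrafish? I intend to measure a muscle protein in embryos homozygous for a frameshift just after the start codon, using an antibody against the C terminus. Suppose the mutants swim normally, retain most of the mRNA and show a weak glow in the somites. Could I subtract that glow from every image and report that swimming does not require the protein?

Don't subtract it, because you would be defining the mutant as empty without testing it. Your edit leaves the downstream coding sequence intact, and the message survives. In mice, such mutants can make a little real protein, as happens with Ki-67. For your fish gene that is a risk to check, and you cannot assume any particular amount.

Leave the glow in your measurements as unresolved, and subtract only independently measured background. Omitting the primary antibody will show autofluorescence and secondary binding, but it cannot show what else the primary recognises. An empty mass spectrometry search would not prove absence either.

Your claim needs an independent allele that deletes the whole coding region. Check its locus, transcript and protein, since intended deletions can turn out to be rearrangements. Then stain wild-type, frameshift and deletion embryos together at identical settings. A glow that matches the verified null is background, whereas an excess points to residual protein.

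For now, report normal swimming in strongly depleted fish. Claim that the protein is unnecessary only if the verified null swims too.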